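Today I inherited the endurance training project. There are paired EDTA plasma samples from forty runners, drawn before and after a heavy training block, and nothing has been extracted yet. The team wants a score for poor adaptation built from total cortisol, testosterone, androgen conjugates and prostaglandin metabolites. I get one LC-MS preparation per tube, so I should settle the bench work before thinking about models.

My score will inherit whatever the extraction loses. If I simply precipitate, bound hormone may leave with the protein, and freshly added standards may not track it. I could end up modeling changes in binding. Phosphoric acid is tempting, but it can depress recovery, so I'll use proteolysis to release the analytes.

Once the standards are mixed in, I'll shake each 250 µL with 0.4 mg/mL proteinase K and 5 mM calcium chloride at 37 °C for 15 minutes. Only then will I add 125 µL of 0.1 M ZnSO4 and 250 µL of cold methanol. After a cold shake and spin, 375 µL of supernatant plus 225 µL of water gives me roughly 25% methanol, weak enough for conditioned HLB. I'll wash with water and 5% acetonitrile, then elute with neat acetonitrile.

I can't assume the size of the gain, given the sparse evidence. Spare plasma comes first, with an undigested control, a time course and an enzyme blank. I want raw endogenous areas to level off before I commit the runners' samples.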